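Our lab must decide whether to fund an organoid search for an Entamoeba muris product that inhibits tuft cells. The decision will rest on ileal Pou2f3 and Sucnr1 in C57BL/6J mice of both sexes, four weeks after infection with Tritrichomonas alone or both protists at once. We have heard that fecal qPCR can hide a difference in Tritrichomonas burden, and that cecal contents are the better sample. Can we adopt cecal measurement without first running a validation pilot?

Yes. In this strain and design, co-infection lowers cecal Tritrichomonas copies and tuft transcripts while fecal copies do not fall. The transcripts track the cecal number.

To see why this governs your spending, write each mouse's expression as:

expression = a + b × burden + c × co-infection + d × sex + error.

With sexes balanced, the average group difference is b times the burden difference, plus c. Your search is motivated by c. Insert fecal copies and the burden difference is about zero, so the whole deficit lands in c, whether an inhibitor exists or not. Cecal succinate, which stays high, also misleads, and ileal qPCR fails too often to help.

Therefore, measure 18S copies in weighed cecal contents against an amplicon standard, plot each mouse's transcripts against them, and try the fit using log copies. Reduced burden is the leading explanation, although partial suppression or less succinate reaching the ileum could contribute. Even a remaining gap would not identify an inhibitor.

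Adopt cecal sampling now, and hold the organoid money unless the groups differ at comparable cecal burdens.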